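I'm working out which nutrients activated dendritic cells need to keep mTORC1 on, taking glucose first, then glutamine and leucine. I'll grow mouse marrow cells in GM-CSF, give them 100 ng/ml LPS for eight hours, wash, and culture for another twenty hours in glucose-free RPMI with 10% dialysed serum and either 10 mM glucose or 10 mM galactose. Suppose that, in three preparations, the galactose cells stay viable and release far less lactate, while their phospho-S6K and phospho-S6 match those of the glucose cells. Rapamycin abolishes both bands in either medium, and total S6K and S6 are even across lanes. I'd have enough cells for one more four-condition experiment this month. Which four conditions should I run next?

Rapamycin removes both bands and the totals are even, so your readout is reporting mTORC1. Dialysed serum and a wash make substantial glucose carryover unlikely, and the fall in lactate shows that the swap changed metabolism. With three preparations agreeing, I wouldn't spend the remaining cells repeating it.

What matters is how far galactose lowered the sugar supply. It still enters metabolism as glucose-6-phosphate, only slowly. If mTORC1 needs just a trickle to maintain ATP or a glycolytic intermediate, its activity could stay flat across a large fall in flux and drop only near zero. Your result therefore suggests that rapid glycolysis is dispensable, but leaves open whether sugar is. Moving on to amino acids alone would leave your first question unanswered.

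Removing sugar altogether makes timing important. These cells tend to depend heavily on glycolysis after LPS, so twenty hours without any could cost you the signal simply by killing them. A few minutes could miss a requirement because glycogen and internal amino acid pools have not run down. Long amino acid starvation can also let the signal recover as autophagy supplies replacements. About four hours seems a reasonable compromise, allowing for glutamine withdrawal probably acting more slowly than leucine withdrawal.

You don't need another rapamycin lane, since you have already established what the bands mean. Nor would I withdraw the amino acids in galactose, where any loss of signal could reflect the combined shortage.

I would run complete medium with 10 mM glucose, medium with neither glucose nor galactose, glucose medium without glutamine, and glucose medium without leucine. Make all four from the same base with 10% dialysed serum. Keep the eight hours of LPS, culture in complete medium for sixteen hours, then wash every group into its test medium for the final four. Measure viability at harvest, so that dying cells aren't mistaken for nutrient sensing. I am confident these are the most useful four conditions, though less sure of the ideal timing. I expect leucine withdrawal to lower the signal, while the sugar-free result could go either way.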